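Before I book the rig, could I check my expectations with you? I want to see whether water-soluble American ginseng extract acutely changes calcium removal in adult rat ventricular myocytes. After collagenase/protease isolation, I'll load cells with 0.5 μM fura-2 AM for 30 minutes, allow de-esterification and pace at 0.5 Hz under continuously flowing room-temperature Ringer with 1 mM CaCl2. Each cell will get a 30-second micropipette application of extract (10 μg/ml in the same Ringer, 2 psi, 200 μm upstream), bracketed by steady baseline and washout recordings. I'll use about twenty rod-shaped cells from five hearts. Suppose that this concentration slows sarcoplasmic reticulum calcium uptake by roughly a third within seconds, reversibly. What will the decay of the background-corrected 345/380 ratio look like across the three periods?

I picture a myocyte that has survived isolation, taken up a modest amount of dye and settled into beating every two seconds. Room temperature slows its pumps, but it still clears roughly 90% of each calcium transient into the sarcoplasmic reticulum, as rat cells do. Sodium-calcium exchange is too small a contributor to conceal a one-third loss of uptake. Fura-2 adds some buffering, but that should be light at this loading and similar in all three periods.

Then the puff arrives. Does the cell actually see the intended concentration? Mixing over 200 μm could dilute the extract, and a badly aimed stream could miss it. With the pipette directly upstream, though, the cell should sit in the plume within seconds and remain there for about fifteen beats, so I would expect at most some attenuation. It is already accustomed to flow, and the same Ringer brings no change in temperature or calcium. A gentle extra stream is unlikely to slow removal by anything like a third.

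Is it still the same healthy cell afterwards? Rundown and dye loss could alter the decay, but they would have to be substantial within about a minute to mimic this effect, and they would not reverse on washout. Its calcium store may fall somewhat during exposure, shrinking the transients, but that would not cancel the slower removal.

I therefore expect a steady baseline decay, a visibly slower decay within the first several beats of application, and a return towards baseline during washout. Total removal should fall to about 70% of normal, lengthening the time constant by roughly 40 to 50%. For illustration, 0.30 seconds would become about 0.43 and then recover. Peaks may be smaller and the diastolic ratio slightly higher. I would book the rig and compare the last several beats of each period.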